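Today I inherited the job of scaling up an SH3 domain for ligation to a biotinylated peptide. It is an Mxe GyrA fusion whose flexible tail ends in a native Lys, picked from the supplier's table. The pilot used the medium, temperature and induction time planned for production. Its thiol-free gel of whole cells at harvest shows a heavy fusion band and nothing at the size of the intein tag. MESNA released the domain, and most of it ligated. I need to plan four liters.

Is there any reason for me to reclone first? I would worry about Lys if the fusion were hydrolyzing during growth. Junctions that cleave easily can shed nearly half their fragment that way in warm cultures, and the shed material cannot ligate. In that event I would try ending the tail in Gly, checking it in a pilot because it has not worked equally well for everyone.

But such hydrolysis leaves free intein behind, and the whole-cell gel shows none under our production conditions. This fusion reaches harvest intact. It also cleaves and ligates, so the table's suggestion has served us well and a mutation has nothing to rescue.

I will keep Lys and grow the four liters as planned. I will load the chitin without thiols, then cleave at room temperature for at least 12 hours with 200 mM MESNA in well-buffered HEPES at pH 7.4. After confirming the thioester mass, I will ligate and test that the product still binds its ligand.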